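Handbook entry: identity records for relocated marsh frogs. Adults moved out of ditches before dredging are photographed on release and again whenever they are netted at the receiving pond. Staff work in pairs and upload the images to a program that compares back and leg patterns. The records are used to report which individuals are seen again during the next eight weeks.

1. Rinse the frog separately, so that dirt stays out of the picture.
2. Submerge it briefly in a plain container of shallow, clean, amphibian-safe water. This is essential because drying and shading leave shadows from bumps and muscles, which produce false matching features. Water removes most shadow and glare.
3. Throughout, have your partner hold its ankles, back upwards, and guide the legs gently backwards without twisting or locking them. Keep the shins uncovered. Sitting conceals markings, and swimming displays them differently each time.
4. Use an umbrella, no flash and a camera square to the back, to limit reflections and distortion. Let ripples settle.
5. Renew dirty or bubbly water, since specks obscure pattern.
6. Apply the saved exposure curve that best reveals the markings, because skin can lighten or darken within weeks.
7. Select the whole animal in a fixed orientation, so that no pattern is lost.
8. Check the ranks of verified recaptures in a full-sized catalogue before trusting first suggestions, because this procedure needs validating for marsh frogs and outdoor use.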